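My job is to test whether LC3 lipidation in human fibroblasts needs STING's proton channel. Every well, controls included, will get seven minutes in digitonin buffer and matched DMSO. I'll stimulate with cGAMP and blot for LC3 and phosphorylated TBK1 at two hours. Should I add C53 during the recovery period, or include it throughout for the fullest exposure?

The obvious worry is that detergent disturbs LC3 by itself, but the identically permeabilised controls cover that.

What concerns me more is leaving an inhibitor on through several linked steps while blaming only the last. If it interferes with another contributor, the named target inherits that effect too. In amyloid assays, an inhibitor of cluster formation on fibrils also neutralises independently formed clusters, which then get assigned the wrong origin.

Here the other contributor is delivery of STING to post-Golgi vesicles. C53 present with cGAMP can detain STING before the Golgi while TBK1 is still phosphorylated. I'd have a convincing blot that couldn't distinguish a closed pore from a misplaced protein.

So I'll dose during recovery. First I'll measure the fraction of STING overlapping Golgin97 at 0, 30, 60, 90 and 120 minutes, expecting a peak between 30 and 60. C53 goes in there, ahead of LC3 puncta, since completed lipidation won't reverse. Labs disagree about the trapping, so I'll retain a simultaneous arm and image both, requiring the delayed arm to show passage through the Golgi.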